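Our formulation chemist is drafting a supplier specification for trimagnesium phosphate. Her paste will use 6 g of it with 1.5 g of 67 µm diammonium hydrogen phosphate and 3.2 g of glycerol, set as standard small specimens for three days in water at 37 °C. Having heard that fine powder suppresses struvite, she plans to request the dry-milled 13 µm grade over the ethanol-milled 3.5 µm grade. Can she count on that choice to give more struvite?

Yes. With those ingredients, proportions and setting conditions, the coarser grade yields on the order of ten times as much struvite and about a third as much dittmarite. She pays no penalty in unreacted material, and the paste takes less than half the force to inject.

The specification should state a target median of 13 µm. Wording such as "13 µm or finer" would allow the supplier to deliver exactly the powder she is trying to avoid. It should also fix the process. A suitable one is to sieve to 355 µm or less, then dry-mill 125 g portions for 1 h in a planetary mill with four 25 mm zirconia balls. She should ask for a size distribution with every delivery.

Her acceptance limits must allow for a mixed product. A good lot still sets with some dittmarite, and with about four parts in ten remaining as trimagnesium phosphate. Sending it back for fine grinding would not lower that share. I would approve the order with the target size and milling route written in.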